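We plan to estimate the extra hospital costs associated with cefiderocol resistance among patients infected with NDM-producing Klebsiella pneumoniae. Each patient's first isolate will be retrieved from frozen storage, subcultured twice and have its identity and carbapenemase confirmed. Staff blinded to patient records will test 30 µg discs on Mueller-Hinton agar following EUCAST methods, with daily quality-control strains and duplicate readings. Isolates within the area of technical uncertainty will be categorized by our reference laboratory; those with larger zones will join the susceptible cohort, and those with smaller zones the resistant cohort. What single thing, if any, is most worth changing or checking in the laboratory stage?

The cost estimate depends on how cleanly the cohorts are separated. If a quarter of the resistant cohort were really susceptible, and cost the same as other susceptible patients, the estimated excess would shrink by a quarter. The laboratory errors that matter are therefore those able to move many isolates at once.

Freezing and two subcultures allow limited opportunity for change, and confirming the carbapenemase catches loss of the NDM plasmid. Blinded duplicate readings should keep random reading error to about a millimetre. Ordinary Mueller-Hinton agar is correct for cefiderocol discs, since iron depletion is a requirement of the broth method.

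The position of these isolates relative to the breakpoint is more troublesome. NDM raises cefiderocol MICs, often to within a dilution of the 2 mg/L breakpoint, so many zones will crowd around the cutoff. The area of technical uncertainty spans only about three millimetres in recent tables, as recalled here, while disc and agar brands can shift zones by two or three. Such a shift could carry a susceptible isolate below the referral window and directly into the resistant cohort. Duplicate readings would reproduce the error, and daily controls could pass, because their acceptable range is about six millimetres wide. Discs are also recalled to overcall resistance in NDM producers, although the extent with these materials is unknown.

Referral protects only the isolates inside the window, leaving a real risk of a diluted resistant cohort and an underestimated cost. The most worthwhile change is to confirm the disc-resistant isolates by reference broth microdilution in iron-depleted medium before assigning cohorts, including a sample from just above the window to check for error in the opposite direction.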